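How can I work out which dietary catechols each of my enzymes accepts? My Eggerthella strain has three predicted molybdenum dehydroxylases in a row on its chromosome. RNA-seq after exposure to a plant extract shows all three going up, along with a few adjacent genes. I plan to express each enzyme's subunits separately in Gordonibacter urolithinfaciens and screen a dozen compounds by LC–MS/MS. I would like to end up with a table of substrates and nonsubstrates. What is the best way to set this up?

Genes that rise together with an Eggerthella dehydroxylase can be required for its activity, whatever their labels say. The dopamine enzyme, for instance, needs both a hypothetical protein and a helicase-domain protein in Gordonibacter. With subunits alone, your table could fill with false nonsubstrates, so most of your effort should go into the inserts.

Give each enzyme all of its induced neighbors. Next, inspect both ends of the array for a shared accessory block. Such genes can be expressed constitutively, so your fold-change list may miss them. Compare related clusters to settle the boundaries, and put the whole block into each of the three constructs. Use the block from this array, because sets from different clusters are not reliably interchangeable.

For screening, cumate induction helps because a substrate might not activate the native promoter. Verify that the accessory genes remain transcribed, and keep a natively regulated version for comparison.

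Score nonsubstrates only for constructs that convert at least one compound above empty-vector background, and mark the others unresolved. Individual gene requirements are known from just one locus in one host, so check yours by single deletions from an active construct.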